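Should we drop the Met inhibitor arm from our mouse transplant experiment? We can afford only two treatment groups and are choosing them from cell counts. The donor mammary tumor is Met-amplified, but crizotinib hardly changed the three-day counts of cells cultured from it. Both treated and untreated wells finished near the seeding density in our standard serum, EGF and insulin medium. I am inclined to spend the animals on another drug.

Don't drop it yet, because your controls never grew. Met-amplified cells can still require HGF, which tumor stroma can supply and your medium may lack. Start fresh tumor cells in 250 ng/mL HGF immediately, keeping some without. Repeat the counts using vehicle or 500 nM crizotinib, both with and without ligand. If HGF produces growth that the drug abolishes, the arm deserves its place. Findings on this are few and mixed across labs, so confirm it in your cells before assigning animals.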